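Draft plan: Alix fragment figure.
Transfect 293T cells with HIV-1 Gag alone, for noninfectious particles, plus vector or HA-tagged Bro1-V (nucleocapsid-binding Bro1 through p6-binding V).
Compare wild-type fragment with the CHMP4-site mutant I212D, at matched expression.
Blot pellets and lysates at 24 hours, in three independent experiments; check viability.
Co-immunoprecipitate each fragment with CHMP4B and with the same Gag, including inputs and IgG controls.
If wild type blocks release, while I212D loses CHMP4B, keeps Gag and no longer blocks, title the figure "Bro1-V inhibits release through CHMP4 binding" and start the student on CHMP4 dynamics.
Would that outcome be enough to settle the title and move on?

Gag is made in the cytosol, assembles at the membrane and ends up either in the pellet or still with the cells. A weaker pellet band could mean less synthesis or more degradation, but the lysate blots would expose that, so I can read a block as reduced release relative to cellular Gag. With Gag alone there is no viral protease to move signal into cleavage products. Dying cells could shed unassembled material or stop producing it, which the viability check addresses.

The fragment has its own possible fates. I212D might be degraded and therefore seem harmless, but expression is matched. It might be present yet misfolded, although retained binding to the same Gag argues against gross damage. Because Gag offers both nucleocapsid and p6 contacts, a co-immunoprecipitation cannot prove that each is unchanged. Which contact could be lost without my noticing? Residue 212 lies in Bro1, the domain that also holds nucleocapsid, while the V domain is untouched. If the substitution disturbed both of Bro1's interactions, V could still bring Gag down through p6. And if inhibition depended on occupying nucleocapsid, that mutant would stop blocking release whether or not CHMP4 played any part. I would see lost CHMP4B, retained Gag and restored release, which is exactly the outcome meant to settle the title. The mutation may well be selective, but these blots could look the same either way, and repeating them would not help. Taking away p6 would make recovery depend on the contact in doubt.

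That outcome would not be enough. Before moving the student, I would compare wild-type and I212D Bro1-V for co-immunoprecipitation of Gag lacking p6, alongside full-length Gag and with the same controls. If both recover it comparably above background, the title can stand. If only wild type does, or neither does, I would title the figure "I212D abolishes inhibition by Bro1-V" and leave the mechanism open.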